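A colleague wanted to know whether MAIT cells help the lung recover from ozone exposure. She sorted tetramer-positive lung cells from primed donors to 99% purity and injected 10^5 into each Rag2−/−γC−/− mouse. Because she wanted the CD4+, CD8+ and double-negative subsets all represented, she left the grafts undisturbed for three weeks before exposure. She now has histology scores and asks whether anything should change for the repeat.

Contaminating conventional T cells can approach a tenth of such grafts within two weeks, confounding her scores. Next time she should inject anti-CD4 and anti-CD8, 0.1 mg each intraperitoneally, on days 2 and 5, then stop. This need not cost her any subset. Although many MAIT cells carry those targets, the graft expands to roughly its usual frequency and composition, while conventional cells become undetectable. Supporting evidence is limited, so she should first compare MAIT counts, subsets and tetramer-negative T cells in treated and untreated recipients after day 14.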